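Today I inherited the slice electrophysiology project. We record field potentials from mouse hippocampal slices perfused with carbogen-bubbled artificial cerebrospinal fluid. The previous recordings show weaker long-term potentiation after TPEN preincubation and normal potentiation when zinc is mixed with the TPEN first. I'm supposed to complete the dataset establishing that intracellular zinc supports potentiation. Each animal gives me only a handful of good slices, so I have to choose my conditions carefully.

What would that rescue look like if another metal mattered? For copper, it would look identical. Our bath is full of oxygen, which converts TPEN-bound Cu(I) to Cu(II) and keeps drawing copper off even tight ligands. Preloaded zinc comes off slowly, blocking that capture. It also competes at equilibrium:

log K′ ≈ 16.8 − log[1 + 10^(7.19 − pH) + 10^(15.6 − pZn)]

K′ is the apparent Cu(I) affinity, and pZn is −log of free molar zinc. At pH 7, just 1 nM free zinc weakens binding roughly a millionfold. More rescue recordings can't settle this, so my slices should go to a direct copper test.

First, I'll pilot doses, watching viability and baseline transmission. These are neurons, so TPEN starts below 1 µM. I'll separately titrate PSP-2, which enters cells and selectively binds Cu(I), and check its copper complex for toxicity. Bathocuproine disulfonate wouldn't reach the intracellular pool.

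Second, and most important, I'll interleave four conditions within each animal: vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I). Any spare slices can take another dose or zinc-loaded TPEN, which only tells me whether the chelator must be unoccupied.

Third, I'll pool identically treated tissue for ICP-MS of copper, zinc, manganese and iron, if there is enough. The oxygen mechanism was worked out in buffer, and capture should weaken where oxygen is low or free zinc is high, so I want to see what these slices lose.

Finally, I'm fixing the interpretation now. If PSP-2 weakens potentiation and its loaded form doesn't, copper is implicated, although zinc could still contribute. If only TPEN works despite confirmed copper loss with PSP-2, zinc gains ground, with manganese and iron still open, and I'll follow up with zinc imaging or transporter manipulation. If loaded chelators weaken potentiation, I'll suspect effects unrelated to metal removal.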